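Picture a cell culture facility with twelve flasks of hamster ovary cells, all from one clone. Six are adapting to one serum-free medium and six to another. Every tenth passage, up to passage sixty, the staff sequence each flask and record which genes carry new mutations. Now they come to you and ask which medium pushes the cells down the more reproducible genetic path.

Give them two calculations. For each pair of replicate flasks, divide shared mutated genes by genes mutated in either, and compare the media's averages. Then rebuild the lists using only mutations individually detected at two or more passages in their flask, and compare again. Why? Because private, once-only calls enlarge the denominator, and an excess in one medium can manufacture the whole difference. A frequency cutoff misses those that spike, and chance overlap is too small for subtracting it to help. Show both results, and judge lasting change by the second.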